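In young adult C. elegans daf-10(m79) sensory mutants at 20°C, whole-worm mRNA levels of sod-3 and mtl-1, the standard reporters of the transcription factor DAF-16/FOXO, do not rise, although the mutants need DAF-16 for most of their extra lifespan. Dismissing DAF-16 because these reporters are flat would therefore miss a real requirement.

Why they stay flat is unknown. Some genes that DAF-16 represses in other settings fall roughly two- to fivefold, and a few that it induces, including sodh-1, rise on microarrays. DAF-16 may therefore be more active. Alternatively, the extra lifespan may need only basal, local or later DAF-16 activity, while other regulators change these genes. Several of the decreases, including that of dod-24, require the nuclear receptor DAF-12, so a decrease alone does not demonstrate DAF-16 activation.

Another sensory mutant, osm-5, shares some of the expression changes, but whether its reporters stay flat isn't established. There, as with other daf-10 alleles, other sensory mutants or worms with ablated sensory neurons, check before excluding DAF-16.

If you only need to know whether a phenotype requires DAF-16, go straight to step 2.

1. Measure sod-3 and mtl-1 by quantitative RT-PCR in wild type, your mutant and a daf-2 insulin receptor mutant, in which these reporters work well. Match age, temperature and bacterial food, and use several reference genes and at least three biological replicates. If daf-2 shows no induction, fix the assay. If the reporters rise in your mutant and the step 2 strains show that this requires daf-16, use them as markers. Otherwise, continue.

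2. Cross in a daf-16 null allele, such as mu86. Compare your mutant's phenotype with wild type, and the double mutant's with the daf-16 null alone. If your mutation's proportional effect shrinks or disappears without daf-16, it depends partly or wholly on DAF-16, which shows need rather than increased activity. If the effect is unchanged, look elsewhere.

3. If you still need an expression marker, measure candidates in those same four strains. First try repressed targets such as dod-24 and T24B8.5, which fall in both daf-10 and osm-5 mutants, although it isn't established that these decreases require DAF-16. Score them separately from induced targets such as sodh-1. Accept a marker only if its change shrinks without daf-16, judged by the interaction in a two-way ANOVA on reference-normalized cycle thresholds (ΔCt). Otherwise, test DAF-12 and immune signalling, since these genes also respond to infection. Validate markers separately for each mutant.

When the standard reporters are flat, let the daf-16 null test decide whether your phenotype needs DAF-16.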